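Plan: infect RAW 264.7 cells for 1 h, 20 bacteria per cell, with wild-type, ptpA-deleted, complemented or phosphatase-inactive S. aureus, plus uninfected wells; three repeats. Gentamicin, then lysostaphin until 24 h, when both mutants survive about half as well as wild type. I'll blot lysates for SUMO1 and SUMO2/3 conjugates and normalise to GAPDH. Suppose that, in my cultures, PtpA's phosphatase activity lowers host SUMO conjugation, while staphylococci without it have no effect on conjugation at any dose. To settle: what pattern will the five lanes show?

The obvious expectation is that SUMO conjugates fall only where the bacteria supply active PtpA. The mutants' poorer survival could complicate this, since half as many bacteria might leave conjugation intact simply through a lighter burden. That would require bacterial load itself to affect conjugation, but here staphylococci lacking the activity have no effect at any dose. Doubling their numbers would therefore leave those lanes unchanged.

The expected pattern holds. Relative to GAPDH, both SUMO1 and SUMO2/3 conjugate smears will be weaker in the wild-type and complemented lanes, while the ptpA-deleted and phosphatase-inactive lanes will match the uninfected control.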